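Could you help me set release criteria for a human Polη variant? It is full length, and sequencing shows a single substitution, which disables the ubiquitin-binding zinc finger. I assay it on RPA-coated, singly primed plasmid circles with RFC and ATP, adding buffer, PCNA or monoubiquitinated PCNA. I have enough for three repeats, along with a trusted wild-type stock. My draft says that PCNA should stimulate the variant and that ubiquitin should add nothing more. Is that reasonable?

Yes, keep those criteria. They would need changing for a protein that had lost its internal PCNA-interacting boxes, PIP1 and PIP3. Clamp loading appears to make the primer end harder to reach, and those boxes overcome the obstacle. A variant lacking all three PIP boxes is inhibited by both clamps, even with a working zinc finger. Your only substitution is in the finger, so all three boxes remain and ordinary stimulation is the right expectation.

Run the variant and wild type together, using shared reagents and a time point that leaves plenty of primer unextended. In each lane, measure the fraction of primers extended past one chosen length. Compare the two buffer lanes first to confirm normal catalytic activity. Then divide each clamp value by the same protein's buffer value.

Release the variant if both ratios exceed one and are similar within the scatter of your repeats. Wild type should rise with PCNA and rise further with the ubiquitinated form, which confirms that the assay could have detected a ubiquitin response.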